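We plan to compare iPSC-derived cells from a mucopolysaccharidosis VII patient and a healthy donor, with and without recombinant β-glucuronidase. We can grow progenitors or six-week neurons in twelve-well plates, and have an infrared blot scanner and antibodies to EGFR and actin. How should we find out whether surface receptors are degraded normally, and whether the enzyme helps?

Your question covers a whole class of cargo, but any assay follows just one member. When members reach the same destination by different paths, one can pass freely while another stalls, and the unaffected one reveals neither the fault nor its repair.

Your antibodies make EGFR the obvious choice, and it could lead you to call the cells healthy and the enzyme useless. These neurons can degrade EGFR normally yet retain the coxsackievirus and adenovirus receptor (CAR), probably because CAR enters through lipid rafts. Enzyme corrects this defect, and progenitors don't show it, though the evidence is still thin.

So follow both receptors in control, patient and treated patient neurons. In separate wells, bind EGF or the CAR ligand, recombinant canine adenovirus type 2 fiber knob, at 200 ng/mL for 15 minutes at 4°C, then switch to ligand-free medium at 37°C. Start with harvests at 0, 0.5, 4 and 24 hours for EGFR and 0, 0.5 and 2 hours for CAR, adjusting until control neurons show clear loss. Express receptor/actin as a percentage of baseline, and judge disease and rescue separately for each receptor.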